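Change one amino acid in a bacterial sensor kinase, and the purified enzyme may phosphorylate itself only sluggishly. Put that mutant in a cell, and it can control a luminescent reporter perfectly well, because a little activity is all the reporter requires. A low bar cannot tell you how high anyone can jump.

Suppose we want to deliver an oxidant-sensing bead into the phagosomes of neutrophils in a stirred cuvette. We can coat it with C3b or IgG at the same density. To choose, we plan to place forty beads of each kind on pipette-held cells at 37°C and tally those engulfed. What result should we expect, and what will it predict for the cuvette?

Placing each particle by hand may lower the bar, allowing weak and strong signals alike to clear it. Think of the opsonin as the kinase and the tally as the light. We should anticipate a draw, which would tempt us to use either coating.

The analogy can't tell us which is weaker, so here is the fact: both are readily engulfed from pipettes, but in suspension many bound C3b beads stay outside. Those sensors would report from the wrong compartment.

Make the choice under free mixing. Shake ten Atto647-oligonucleotide beads per cell for 10–25 minutes at 37°C, keeping uptake short of its plateau. On ice, expose half the sample to 1 µM complementary quencher, which reaches only external beads. After correcting for incomplete quenching with free beads, take the coating that preserves the greater share of mean cell fluorescence.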